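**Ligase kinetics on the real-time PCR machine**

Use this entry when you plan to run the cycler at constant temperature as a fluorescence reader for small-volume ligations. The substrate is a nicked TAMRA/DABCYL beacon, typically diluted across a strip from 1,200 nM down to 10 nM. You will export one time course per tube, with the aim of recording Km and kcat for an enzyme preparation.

1. Pilot 100, 225, 300, 600 and 1,200 nM, acquiring every 5 seconds. Beacon assays can develop a lag and lose apparent rate at roughly 300 nM and above. That figure has not been established for cyclers, so the pilot sets your limit.
2. Include enzyme-free nicked and sealed dilutions, because both forms fluoresce. From their linear regions, calculate v = initial fluorescence slope / (sealed slope − nicked slope).
3. Keep the whole range if the standards are linear and there is no lag or downturn, since high concentrations help define Vmax.
4. Otherwise, measure early ligation of quencher-free substrate by urea gel, because a fluorescence downturn can occur without inhibition on a gel. Multiply fraction ligated by substrate concentration, as saturation alone lowers the fraction.
5. If gel rates fall, consider real inhibition. If they hold, retain only concentrations below those affected, since the rest would bias Km and kcat downward.
6. Fit v = Vmax[S]/(Km + [S]) and record kcat = Vmax/[E].
7. When these checks are impractical, use about 10–225 nM, discard concentrations that lag, and record apparent constants with no inhibition term.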